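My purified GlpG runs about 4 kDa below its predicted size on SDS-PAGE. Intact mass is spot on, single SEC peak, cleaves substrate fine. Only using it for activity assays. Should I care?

No, carry on with your assays. Helical membrane proteins often run faster than predicted because they bind SDS differently from soluble markers and can stay partly folded in it. A 4 kDa shift is unremarkable for GlpG. The correct intact mass rules out truncation, and the SEC profile and activity show that you have a well-behaved prep.

Note the apparent size and keep an aliquot of this batch as a gel and activity reference. I'd only look again if a new, lower band appeared during storage or the specific activity dropped.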